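A neurobiologist seeing two sister astrocytes side by side would naturally assume a recent division. But I read that such pairs stay common in mouse cortex after division has nearly ended. Sisters separate more slowly with age, and some probably never part.

Similarly, human cells given an inhibitor of the enzyme p97 keep normal proportions in each cell-cycle phase while barely advancing, apparently because every phase stalls together. In both cases, arrivals and departures slow while the head count holds.

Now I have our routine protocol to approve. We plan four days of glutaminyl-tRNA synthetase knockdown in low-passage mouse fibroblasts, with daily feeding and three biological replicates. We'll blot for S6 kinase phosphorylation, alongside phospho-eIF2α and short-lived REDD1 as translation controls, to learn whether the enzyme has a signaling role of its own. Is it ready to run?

REDD1 is another head count, with synthesis for arrival and degradation for departure. Four days gives both time to adjust, and phospho-eIF2α watches just one brake on translation. I could mistake badly slowed cells for healthy ones and credit the enzyme with a new function.

In human cancer cells, both blots can miss a synthesis loss of about 70%, for unknown reasons. For fibroblasts that's only a suspicion, but I want it settled. I'll add a two-hour [³⁵S]methionine/cysteine pulse on day four, with non-targeting and cycloheximide-blocked controls. If incorporation per cell drops, I'll bracket that drop with four days of titrated cycloheximide, then separately lactimidomycin, and see whether phosphorylated over total S6 kinase follows the knockdown.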